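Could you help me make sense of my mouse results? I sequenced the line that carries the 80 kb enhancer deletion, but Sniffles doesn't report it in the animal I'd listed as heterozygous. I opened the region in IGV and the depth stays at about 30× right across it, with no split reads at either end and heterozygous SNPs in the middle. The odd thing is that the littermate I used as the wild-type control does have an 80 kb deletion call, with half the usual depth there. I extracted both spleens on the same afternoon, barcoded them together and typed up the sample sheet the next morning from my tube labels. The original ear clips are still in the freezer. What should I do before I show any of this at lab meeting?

The two samples were almost certainly swapped. Full depth, no split reads and heterozygous SNPs mean that your supposed heterozygote has both copies, while the control looks just as a heterozygote should. Sniffles appears to be right about both.

The likeliest slip is in the tube labels, barcoding or sample sheet, so first compare the sheet with your bench notes and check that the control's breakpoints match the engineered allele. The other possibility is that the animals were misidentified or their original genotypes recorded the wrong way round.

To settle it, run your genotyping PCR on fresh ear clip extracts, both leftover spleen DNAs and any remaining spleen. Include deletion junction and wild-type reactions, a known heterozygote, a known wild type and water. If clips and spleen DNAs both match your records, the swap happened at barcoding or in the sheet. If only the spleen DNAs are reversed, it happened at collection or extraction. If the clips are reversed too, check the colony records and any breeding based on them. Should the PCR be ambiguous, Sanger sequence a few SNPs that distinguish the two datasets.

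Once confirmed, correct the labels with a dated note and check other tissues taken that afternoon. You shouldn't need to resequence. At lab meeting, show both IGV tracks with the gel, or call it a suspected swap if the PCR is pending.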